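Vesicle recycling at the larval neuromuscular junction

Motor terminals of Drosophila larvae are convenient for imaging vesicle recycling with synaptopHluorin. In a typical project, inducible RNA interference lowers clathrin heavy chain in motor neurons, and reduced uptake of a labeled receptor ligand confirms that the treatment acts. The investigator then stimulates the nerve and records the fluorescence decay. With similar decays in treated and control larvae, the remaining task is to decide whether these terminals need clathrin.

Two processes can need very different amounts of the same protein, so failure of ligand uptake does not certify the knockdown for retrieval. In cultured mouse neurons, a quarter of normal clathrin supports little transferrin uptake but almost normal retrieval. Retrieval collapses at around an eighth, including at physiological temperature. The mammalian evidence is mixed, and fly thresholds must be found directly.

Vary the duration of induction to reach at least 90% loss, sampling closely beyond 70%. For each group, divide background-subtracted clathrin staining in targeted neurons by that in comparable untargeted neurons. Measure ligand uptake and retrieval at matching times, taking retrieval as the initial decay of (F − baseline)/(peak − baseline) in percent per second. Then plot both against residual clathrin and locate each decline.

Verify a retrieval block by rescue with RNAi-resistant clathrin, quenching with external acid, and unchanged levels of other endocytic proteins. Prolonged depletion may still have indirect effects. A curve that stays flat shows only that the terminals tolerate the loss achieved.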